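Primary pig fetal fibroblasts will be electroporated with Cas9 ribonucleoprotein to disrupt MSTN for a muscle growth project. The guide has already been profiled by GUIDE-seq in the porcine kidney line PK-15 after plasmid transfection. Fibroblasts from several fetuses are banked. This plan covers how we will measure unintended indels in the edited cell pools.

The customary approach is to sequence only the cell-line hits, treating sustained plasmid expression as the worst case. However, infrequent breaks can go untagged, and the most susceptible loci in fibroblasts may differ from those in PK-15. Every hit could test negative in a pool that is edited elsewhere.

We will therefore proceed as follows.

1. We will scan the pig genome for sites with up to three mismatches in the guide's 19 PAM-proximal bases and merge them with the hits, regardless of their status in PK-15.
2. We will deep-sequence the entire merged set in fibroblasts given the production enzyme, dose and pulse, alongside unedited cells from the same fetus.
3. We will judge each locus against its own control and repeat borderline calls in another isolate.
4. If editing is confirmed, we will retest those loci with high-fidelity Cas9, checking MSTN disruption and survival.

Reporting will cover candidate sources, loci assayed per enzyme and sensitivity. The rationale rests on sparse human-cell evidence, and this panel will test its relevance here. Unlisted loci and large structural changes remain unassessed.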